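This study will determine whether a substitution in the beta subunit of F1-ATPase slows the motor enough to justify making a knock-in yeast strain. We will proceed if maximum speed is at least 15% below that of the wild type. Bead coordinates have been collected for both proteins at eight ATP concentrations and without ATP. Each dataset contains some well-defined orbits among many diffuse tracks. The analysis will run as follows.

A quick comparison of well-defined orbits could invent or conceal a 15% defect, because that minority can run slow, and not necessarily equally for both proteins. Angle tracking of diffuse beads would miss turns.

We will therefore obtain forward (F) and reverse (R) power from every bead's x + iy spectrum. Beads will qualify when sum(F − R)/sum(F + R), excluding drift, reaches 0.15, a limit we will raise until ATP-free beads rarely pass. Gaussian centers fitted to F − R during spinning will supply the speeds for both Vmax fits, and their ratio will decide whether we proceed.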